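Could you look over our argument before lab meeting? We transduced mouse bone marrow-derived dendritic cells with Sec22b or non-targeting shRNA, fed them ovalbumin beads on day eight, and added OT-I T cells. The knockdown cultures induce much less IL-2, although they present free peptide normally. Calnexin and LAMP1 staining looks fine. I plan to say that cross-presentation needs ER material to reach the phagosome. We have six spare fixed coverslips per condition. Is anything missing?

Use those coverslips to stain Sec22b with IRAP and syntaxin 6. Sec22b shRNA can nearly erase the storage endosomes they mark while ER and lysosome stains look normal. Losing IRAP alone speeds phagosome maturation and weakens cross-presentation, which could lower your IL-2.

Collect unsaturated confocal stacks at identical settings, then plot each marker's mean intensity against remaining Sec22b, cell by cell. If both fall with Sec22b, you cannot credit ER delivery alone. If both hold steady, this explanation is unlikely. Evidence for the loss rests on one hairpin, so test rescue with shRNA-resistant Sec22b.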